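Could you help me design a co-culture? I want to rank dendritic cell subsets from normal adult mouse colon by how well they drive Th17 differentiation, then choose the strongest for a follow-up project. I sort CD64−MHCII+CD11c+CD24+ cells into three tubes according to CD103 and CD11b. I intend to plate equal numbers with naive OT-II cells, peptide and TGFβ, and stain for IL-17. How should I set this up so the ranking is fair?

Fix the CD103−CD11b+ tube first, because equal cell numbers will not mean equal dendritic cell numbers. Nearly a third of that gate expresses CD14, including Th17-inducing dendritic cells and poorly inducing macrophages that lack CD64, F4/80, CD88 and CX3CR1. Your current sort dilutes the former with the latter, while a CD14 dump would lose both. Stain CD14 together with CD26. Collect CD14−CD26+ and CD14+CD26+ dendritic cells separately, plus CD14+CD26− macrophages as a control. Then plate matched numbers and rank both dendritic cell fractions alongside your CD103+ subsets.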